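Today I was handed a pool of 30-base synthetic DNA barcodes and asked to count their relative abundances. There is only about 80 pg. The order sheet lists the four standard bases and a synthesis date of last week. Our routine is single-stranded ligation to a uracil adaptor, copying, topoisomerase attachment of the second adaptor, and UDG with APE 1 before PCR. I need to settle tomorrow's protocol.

Could digestion cost me anything? It would matter if the inserts contained uracil, as ancient DNA does. There it can wipe out 3′ C-to-T damage despite prior copying, and I would choose a dSpacer adaptor without enzymes. These barcodes are newly made from standard bases, so their uracil content is negligible.

My real difficulty is dimers at tiny input, where digestion works better. I will follow our routine: 1 µL of each enzyme in the 50 µL PCR mix, 15 minutes at 37°C, five minutes at 72°C for fill-in, then amplification.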